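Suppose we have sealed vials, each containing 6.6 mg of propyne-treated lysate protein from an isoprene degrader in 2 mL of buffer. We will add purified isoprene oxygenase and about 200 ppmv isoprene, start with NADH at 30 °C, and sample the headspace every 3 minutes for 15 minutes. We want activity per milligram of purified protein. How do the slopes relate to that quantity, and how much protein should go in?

First, write the measured rate as v = v₀ + kW. Here v₀ is the loss rate with treated lysate alone, W is the amount of working complex, and k is its turnover rate.

Second, consider what sets W. It is natural to assume that W follows the oxygenase mass E. However, turnover also requires coupling protein, ferredoxin and reductase, whose amounts are fixed by the lysate. If f is the fraction of oxygenase adequately served by them, then v − v₀ = aEf, where a is a constant.

Third, take E small. Oxygenase molecules barely compete, so f is nearly constant and the net rate is proportional to E.

Fourth, take E large. Partners become scattered among many oxygenase molecules. In a simple picture where turnover needs two independently distributed scarce partners, the chance of getting each falls as 1/E. Then f falls as 1/E², and the net rate falls as 1/E. Adding good enzyme thus drives the signal toward background. This mechanism is unproven, but it illustrates why one large dose cannot distinguish dead protein from excess protein.

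Fifth, locate the rising region. The algebra cannot supply it, so use the practical starting point E = 0.1 × lysate protein mass, here 0.66 mg. About 1.65 mg could already fail. As support for these figures is thin, test 0.165, 0.33, 0.66 and 1.32 mg with lysate held constant.

Sixth, keep the doses at which doubling E doubles v − v₀, and calculate apparent specific activity as (v − v₀)/E. It is apparent because f still depends on the lysate.

Finally, check the predictions. If 1.32 mg is excessive, it should slow mock-treated lysate. If partners are short, adding ferredoxin and coupling protein equimolar with the oxygenase should raise the rate. Try that, or a smaller dose, before calling the preparation inactive.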